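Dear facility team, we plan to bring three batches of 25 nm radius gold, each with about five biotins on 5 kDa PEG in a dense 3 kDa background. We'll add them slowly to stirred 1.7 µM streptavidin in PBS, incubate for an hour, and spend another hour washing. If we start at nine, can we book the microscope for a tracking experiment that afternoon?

Dear colleagues, your timetable depends on a few sites filling promptly within a crowded coating. Sites screened by their surroundings can bind far less than expected, as when a mutant bacterial surface protein escapes antibody staining, probably because its fold conceals them.

On PEGylated gold, the corresponding trouble arises when background chains are as long as the tether. They probably bury the biotin, slowing association to roughly 10²–10³ M⁻¹s⁻¹ and leaving most particles empty even at a hundredfold excess. Your 5 kDa tethers, however, project beyond a 3 kDa background. With that geometry, an hour at 1.7 µM gives essentially saturated loading.

Please go ahead with the afternoon booking. Load the three batches in parallel at nine, wash at ten, and bring them at one. The incubation can stay exactly as written.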